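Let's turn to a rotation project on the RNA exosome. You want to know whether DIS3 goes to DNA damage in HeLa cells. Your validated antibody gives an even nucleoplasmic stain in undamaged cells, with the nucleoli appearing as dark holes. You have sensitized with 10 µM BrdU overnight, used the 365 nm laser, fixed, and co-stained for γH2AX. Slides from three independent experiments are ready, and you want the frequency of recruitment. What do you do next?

Go ahead and score the slides you have. Take 20–30 cells from each preparation, find the γH2AX stripes, and ask whether DIS3 is enriched along each one. Divide the double-positive stripes by all the γH2AX stripes, multiply by a hundred, and report that for each of your three experiments.

Now, when would that simple count mislead you? It happens with a protein like EXOSC10, which sits mostly in nucleoli. They outshine everything else, they probably leave little protein available, and you end up calling real stripes negative. There you would give 40 nM actinomycin D for an hour before the laser, enough to inhibit RNA polymerase I and release the protein while largely sparing polymerase II.

But think back to your undamaged cells. The nucleoli were dark, and DIS3 was already spread through the nucleoplasm. You have no bright nucleolar pool to release. Adding the drug would bring in a DNA intercalator and nucleolar stress for no expected gain. Your ordinary protocol was the right one for this protein.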